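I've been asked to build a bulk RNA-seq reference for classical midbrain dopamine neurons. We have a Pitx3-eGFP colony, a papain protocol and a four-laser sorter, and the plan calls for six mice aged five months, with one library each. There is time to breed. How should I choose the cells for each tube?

Taking everything green would let a single gene define the cell type. Genes get reused across lineages, and unnoticed users end up described as the target. I remember that a zebrafish pacemaker reporter also lights cells of the heart's outer covering, so that certain mutants seem to have extra pacemaker tissue where they have none.

My extra cells are mostly medial, Pitx3-positive neurons with little Dat, about half of them non-dopaminergic. What I couldn't have guessed is that adult dissociation and sorting can lift them from roughly a tenth to over half. My reference would understate dopamine genes and overstate glutamate and GABA genes.

I'll therefore cross in Dat-Cre with a red reporter and collect live singlets showing both colours, noting that this omits Th-positive, Dat-low subtypes. Then I'll score TH and Slc6a3 cell by cell in a sorted aliquot, and compare it with age-matched sections that include the midline.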